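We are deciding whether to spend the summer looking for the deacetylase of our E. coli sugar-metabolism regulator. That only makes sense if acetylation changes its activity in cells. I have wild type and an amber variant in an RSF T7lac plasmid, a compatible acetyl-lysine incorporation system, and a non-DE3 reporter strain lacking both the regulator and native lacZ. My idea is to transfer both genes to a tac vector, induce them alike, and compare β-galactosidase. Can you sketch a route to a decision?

Your RSF T7lac constructs may already give IPTG-tunable expression without DE3, so postpone the transfer. Grow both in the reporter strain, with the incorporation system and acetyl-lysine, at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Immunoblot equal total protein from density-matched cultures and select doses giving equal bands. The amber variant may need far more inducer, so identical induction could make scarcity look like regulation. Base your summer on reporter differences at matched abundance, with empty vector at each dose. This shortcut is not widely tested, so subclone if bands are missing or unresponsive.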